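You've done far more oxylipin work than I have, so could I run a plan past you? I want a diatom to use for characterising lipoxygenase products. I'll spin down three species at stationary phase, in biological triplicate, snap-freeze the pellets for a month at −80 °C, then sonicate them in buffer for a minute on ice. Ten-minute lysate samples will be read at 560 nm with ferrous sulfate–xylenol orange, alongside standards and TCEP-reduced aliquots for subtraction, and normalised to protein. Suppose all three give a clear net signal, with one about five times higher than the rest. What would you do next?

The material you're measuring starts mostly as fatty acids in membrane lipids, so the first question is whether storage oxidises them or damages the enzymes. Snap-frozen pellets at −80 °C should change little in a month, and lipoxygenase activity generally survives one freeze. To create your ranking, two species would have to lose about 80% of their activity while the third was spared, or one would have to autoxidise extensively while frozen. Neither is likely. Thawing does start the wound reaction, so take each pellet straight into sonication.

After disruption, lipases release fatty acids and lipoxygenases turn them into hydroperoxides. Lyases and other enzymes can then convert these into aldehydes, hydroxy acids and epoxyalcohols, which your assay misses. Your ten-minute reading is therefore what has accumulated, and a low species could have rapid turnover. That limits any claim of fivefold higher enzyme activity, but it doesn't weaken the case for a species that accumulates plenty of product.

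At the colour step, pigments and ferric iron carried over with the cells can add absorbance. Your TCEP aliquots retain that background while losing the hydroperoxides, so subtraction should remove most of it. The net signal doesn't identify the peroxide or prove an enzymatic origin, but a clear fivefold lead is good enough for choosing a candidate.

I would take the highest species forward and identify its products. Prepare lysates the same way, sample at zero, two, ten and thirty minutes, add an internal standard, and extract promptly in the cold after mild acidification. Run LC-MS/MS with and without reduction, alongside a heat-inactivated control, looking particularly for derivatives of eicosapentaenoic acid and the C16 polyunsaturates. Fragmentation of the hydroxy acids will locate the oxygen, and a strong enantiomeric excess on a chiral column will support a lipoxygenase origin.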